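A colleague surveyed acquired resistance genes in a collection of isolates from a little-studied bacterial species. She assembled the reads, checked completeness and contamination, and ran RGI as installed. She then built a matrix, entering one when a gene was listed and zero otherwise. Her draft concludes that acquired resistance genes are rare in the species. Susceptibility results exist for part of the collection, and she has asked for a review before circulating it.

The assembly checks are sound, but the zeros do not yet justify the conclusion. RGI ordinarily shows Perfect and Strict matches and withholds Loose ones, which fall below a bitscore cutoff specific to the gene. Some cutoffs leave very little room for natural variation. A florfenicol-resistant *Flavobacterium psychrophilum* can carry a full-length floR at 99% identity and still receive a zero in a matrix like this. Conversely, a Strict label does not guarantee high identity.

The essential revision is to regenerate the results with `rgi main --include_loose` and assess all categories alike. For protein homolog models, she can start with a minimum of 80% identity and a length between 80% and 120% of the reference, verifying that the alignment covers most of it. The `--include_nudge` option is no substitute, because it ignores length.

Since that filter has not been validated, she should order the hits by identity and see where the distant matches end. Anything intermediate deserves inspection, as does any `Best_Hit_Bitscore` slightly under its `Pass_Bitscore`.

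She should next analyze every assembly with ResFinder without discarding imperfect matches. A gene earns a one when it is intact and both tools support it, while conflicting calls require direct alignment. Mobility genes nearby and atypical GC content would support describing it as acquired.

The revised matrix should then be compared with the susceptibility results. Resistance without a matching gene calls for a search of the annotation and accessory genome, with candidates reported apart from firm calls. Mutations in genes such as gyrA require a different analysis.

The draft should say "not detected" and specify versions and thresholds. Her conclusion may survive, since there is little evidence on how often genes are missed this way. A known variant carrier, if available, would show whether her revised pipeline recovers one.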